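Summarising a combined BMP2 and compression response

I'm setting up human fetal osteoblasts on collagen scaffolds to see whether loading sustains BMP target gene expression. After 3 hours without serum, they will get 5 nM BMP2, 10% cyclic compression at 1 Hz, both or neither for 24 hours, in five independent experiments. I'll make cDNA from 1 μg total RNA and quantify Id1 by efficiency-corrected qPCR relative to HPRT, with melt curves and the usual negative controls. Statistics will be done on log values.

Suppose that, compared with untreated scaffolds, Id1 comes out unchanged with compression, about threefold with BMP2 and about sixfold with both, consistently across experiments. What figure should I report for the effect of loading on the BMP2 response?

Let's start with what the qPCR measures, which is Id1 transcript relative to HPRT. If loading did nothing to the BMP2 response, we would multiply onefold by threefold and expect threefold with both. We see sixfold.

Could HPRT supply that extra factor? It would have to halve in the combined group. A general effect of loading on HPRT would also raise the ratio with compression alone, which we don't see. With equal RNA input, a halving would show as a delay of about one cycle, so this is both unlikely and easy to spot.

Could compression simply pump more BMP2 into the scaffold? That can matter in the first minutes, but diffusion through a few millimetres of porous scaffold takes roughly hours. By 24 hours at 5 nM, it is unlikely to account for a doubling.

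We should report that loading increased BMP2-induced Id1 expression about twofold at 24 hours, from threefold to sixfold, with no effect alone. For each experiment, we divide the BMP2 fold induction under compression by that without compression, here (6/1)/(3/1) = 2. We then give the geometric mean of the five ratios with its 95% confidence interval, which corresponds to the interaction term in the log analysis.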